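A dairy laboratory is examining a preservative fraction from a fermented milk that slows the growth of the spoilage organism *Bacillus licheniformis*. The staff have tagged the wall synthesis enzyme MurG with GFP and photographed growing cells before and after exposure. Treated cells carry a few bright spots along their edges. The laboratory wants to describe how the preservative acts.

Bright spots cannot identify the target, because different injuries produce them. In *Bacillus subtilis*, MurG follows fluid membrane domains. Depolarization by valinomycin gathers some of these into patches, so MurG stays on the membrane and forms large foci, as it does with lipid II binders.

Examine the fluorescence outside the spots. In *B. subtilis*, small foci survive valinomycin, disappear with vancomycin, and give way to cytosolic signal with nisin. These patterns are qualitative and rest on one drug per class, so first establish whether they hold in *B. licheniformis*.

Titrate the three references and the fraction to slow growth by 50–70% without lysis. Supply 300 mM KCl with valinomycin and include a matching medium control. Treat near OD600 0.3, image at 10 and 30 minutes, and exclude cells that have lost phase density. Record large foci, small foci and cytosolic signal separately.

Assign a mechanism only after testing depolarization with both DiSC3(5) and GFP-MinD, and wall synthesis by the movement of unclustered, membrane-bound GFP-MreB.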